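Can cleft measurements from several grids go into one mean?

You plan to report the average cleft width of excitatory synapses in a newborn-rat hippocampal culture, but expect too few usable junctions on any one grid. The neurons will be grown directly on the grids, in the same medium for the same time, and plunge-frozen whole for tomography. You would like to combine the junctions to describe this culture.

Combine the junctions as planned. Cleft widths need splitting into classes when tissue has been homogenized, because terminals left with an open postsynaptic patch have wider clefts than sealed ones in some rat hippocampal isolates. Your neurons are frozen whole, so no isolation step creates that mixture.

Use the same membrane landmarks on every grid, measure perpendicular to the membranes and calculate one width per synapse. Report a single mean for the culture, with its spread and the numbers of synapses and grids.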